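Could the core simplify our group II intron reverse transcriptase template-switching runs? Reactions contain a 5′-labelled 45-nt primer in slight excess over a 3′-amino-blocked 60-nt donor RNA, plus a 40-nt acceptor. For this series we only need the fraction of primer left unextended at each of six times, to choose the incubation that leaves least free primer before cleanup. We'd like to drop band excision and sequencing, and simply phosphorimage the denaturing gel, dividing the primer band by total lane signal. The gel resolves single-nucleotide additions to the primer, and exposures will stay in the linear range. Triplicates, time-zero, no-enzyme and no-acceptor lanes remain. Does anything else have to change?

With the label at the primer's 5′ end, every primer-derived molecule carries the same signal whatever its length. The primer band divided by the lane total is therefore a molar fraction, and differences in loading cancel within each lane. The donor and acceptor are unlabelled and contribute nothing. Because exposures stay linear, a strong primer band at early times can be fairly compared with a faint one later.

Late samples differ from early ones in more than the amount of full-length product, since this enzyme can add untemplated nucleotides and switch templates repeatedly. Primers carrying one or two extra nucleotides would be miscounted as unextended if they merged with the starting band, but your gel separates them, and the time-zero lane fixes where that band lies. Concatemers and stalled products simply belong in the denominator. Sequencing would identify them, but their identity does not alter how much primer remains. The amino block prevents extension of the donor, which would be invisible here anyway.

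Longer incubation also gives more opportunity for degradation or loss of label, which could mimic primer consumption. The no-enzyme lanes cover decay in the reaction mixture, while appreciable nuclease activity from the enzyme preparation should show as signal below the primer. Dropping excision actually removes a source of bias, because recovery from gel slices can vary with length. The no-acceptor lanes show how much primer is consumed without a switch to the intended acceptor.

The slight excess of primer over donor may leave some primer unannealed, so the curve could level off above zero. That excess is the same at all six times, however, and it is real free primer that the cleanup must remove, so it cannot distort their ranking. Triplicates will show whether the later times differ by more than scatter. Nothing else has to change. Drop the excision and sequencing, quantify the gel as proposed, and take the shortest incubation that reaches the lowest level of free primer.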